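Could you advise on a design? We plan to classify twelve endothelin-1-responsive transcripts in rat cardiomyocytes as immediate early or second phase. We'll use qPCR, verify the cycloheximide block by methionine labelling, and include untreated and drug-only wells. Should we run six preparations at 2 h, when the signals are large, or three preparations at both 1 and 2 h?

Most people would worry about incomplete inhibition of translation, but your labelling will test that. I'm more concerned about resting everything on one endpoint. While an experiment runs, clearance and compensation can erase a difference that was once obvious. When manganese is injected into mouse cortex for MRI tracing, some targets brighten within hours and fade by the next day, probably as removal overtakes supply, so a late scan understates them.

Your vulnerable difference is the shortfall in RNA under cycloheximide. It can close, probably because the drug activates stress kinases and stops feedback repressors from being made. Six replicates could give you a very precise misclassification.

Take the second design. Some transcripts that look resistant at 2 h are inhibited at 1 h, even though cycloheximide alone hardly raises them. Add 20 μM drug 10 minutes before the stimulus, and collect all four conditions at both times, adding 30 minutes for anything already rising then. Score 20–80% early inhibition as probable second phase, regardless of recovery. Reserve "immediate early" for inhibition that stays under 20% from the first rise.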